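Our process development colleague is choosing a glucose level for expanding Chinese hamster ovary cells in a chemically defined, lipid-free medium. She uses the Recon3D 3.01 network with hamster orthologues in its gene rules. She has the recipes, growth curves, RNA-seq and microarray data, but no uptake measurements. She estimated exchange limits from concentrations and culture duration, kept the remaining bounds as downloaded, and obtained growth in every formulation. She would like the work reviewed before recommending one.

First connect real fatty acid synthesis to the model's generic acyl groups. Its biomass phospholipids depend on Rtotal, Rtotal2 and Rtotal3, which have no route from the medium. Her simulations grow because a triglyceride sink runs backwards, donating carbon and energy. Simply closing it would abolish growth at every glucose level.

1. In the cytosol, add stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA. Replace these assumed proportions with measured ones where possible, conserving CoA.
2. Add Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA.
3. Shut sinks, demands and all uptake other than oxygen and medium ingredients. Leave secretion bounds alone.
4. Maximise a temporary demand for each donor, because a single blocked donor disables the pool. Check the octadecadienoyl isomer particularly, since hamster cells cannot make linoleate.
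5. Confirm that phosphatidylcholine, phosphatidylethanolamine, phosphatidylserine and biomass can form. Placeholders can conceal imbalances, so also require zero ATP and carbon production when nothing enters.

Her concentration-based bounds may still exaggerate the response to glucose. If her growth curves show a plateau, she can represent it with expression limits.

6. Replace each zero RNA-seq value, which could otherwise block growth, with (gene's array intensity ÷ array median) × RNA-seq median. Assign unmatched genes the highest observed value.
7. Score reactions by adding isoenzymes and taking the lowest value among subunits.
8. Limit each allowed direction to α × score, skipping reactions without genes.
9. Start with α too high to constrain anything, and reduce it until growth across formulations follows her curves. Because this is fitting, she must test it against cultures not used in the fit.

The patch makes growth feasible without establishing that lipid fluxes are right. Its experimental support is thin and comes from human cells grown with serum, so her own validation matters. Any lipid supplement added later needs explicit uptake reactions.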